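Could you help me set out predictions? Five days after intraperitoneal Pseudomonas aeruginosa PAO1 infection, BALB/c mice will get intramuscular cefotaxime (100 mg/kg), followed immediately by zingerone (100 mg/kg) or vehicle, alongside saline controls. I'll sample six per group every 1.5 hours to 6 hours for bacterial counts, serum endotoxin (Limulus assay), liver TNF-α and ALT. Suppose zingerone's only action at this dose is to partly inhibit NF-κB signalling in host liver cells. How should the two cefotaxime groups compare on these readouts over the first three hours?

It helps to place each readout along the causal chain. Cefotaxime acts on the bacteria, which release endotoxin. That endotoxin activates NF-κB in liver cells, notably Kupffer cells, which make TNF-α, and hepatocyte injury then releases ALT. Your supposed action of zingerone lies after endotoxin release and before TNF-α production.

One concern is that zingerone might reduce the endotoxin released by the antibiotic, so that a weaker challenge passed for an anti-inflammatory effect. That would require an action on the bacteria or the drug, which your supposition excludes, and your counts and Limulus readings would reveal a substantial difference. An indirect effect through weaker hepatic clearance is conceivable, but partial inhibition of transcription should do little to existing phagocytic and scavenging capacity within three hours.

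Timing also matters, because these mice have been infected for five days and zingerone cannot remove TNF-α or ALT already present. TNF-α turns over quickly, however, and the new wave must await antibiotic action and endotoxin release, giving a small, readily absorbed molecule time to act. ALT rises later and clears over hours, so it will separate more slowly. NF-κB also protects hepatocytes against TNF-induced death, but reversing the benefit would probably take a much deeper blockade than you propose.

Over the first three hours, expect the two cefotaxime groups to have similar bacterial counts, including any early fall, and a similar rise in serum endotoxin above the infected saline controls. Liver TNF-α should rise less with zingerone, with a difference possibly visible at 1.5 hours and clearer at three, although it need not return to control levels. ALT should be similar at 1.5 hours and similar or modestly lower at three, with any protection clearer at 4.5 to 6 hours. The pattern to look for is less TNF-α despite the same bacterial and endotoxin burden.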